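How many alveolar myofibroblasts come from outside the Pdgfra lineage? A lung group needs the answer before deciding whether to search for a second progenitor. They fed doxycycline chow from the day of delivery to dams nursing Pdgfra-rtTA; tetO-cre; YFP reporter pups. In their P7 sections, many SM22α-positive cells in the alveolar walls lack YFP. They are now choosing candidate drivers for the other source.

**Question 1. Do these sections justify the search?**

They do not yet. Milk probably carries too little doxycycline, so the unlabeled myofibroblasts may be Pdgfra-lineage cells that never recombined.

**Question 2. How should the tracing be repeated?**

Give each pup 100 mg/kg doxycycline intraperitoneally at P0, and feed the dam 625 mg/kg chow from then until P7.

**Question 3. What would make another source plausible?**

Myofibroblasts would remain unlabeled even when nearly all PDGFRα-positive cells carry YFP. Measure that coverage under both regimens, since support for the injection's advantage is limited.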